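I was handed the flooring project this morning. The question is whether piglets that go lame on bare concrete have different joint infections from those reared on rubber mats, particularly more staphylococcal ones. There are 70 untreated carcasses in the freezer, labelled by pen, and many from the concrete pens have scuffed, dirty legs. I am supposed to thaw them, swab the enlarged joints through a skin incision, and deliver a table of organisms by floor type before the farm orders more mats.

A colony on one of my plates could start in the joint or be carried there from the skin by my blade or swab. Freezing may help skin bacteria penetrate, and thawing lets them multiply. If concrete leaves legs dirtier, I could find a flooring effect that has nothing to do with arthritis.

I would normally just sear the site, but a few seconds of heat can spare organisms sheltered by hair and folds. The step that matters most is using 70% alcohol beforehand. I can hope to halve mixed growth, while still budgeting for it in a quarter to a third of swabs.

At the bench, I will work on cold-thawed carcasses before opening the chest or abdomen. I will pick the two worst joints and, if possible, an opposite one that looks healthy, starting with that control. Each site gets cleaned of dirt and treated with alcohol. Once it has dried and I have put the bottle and wipes well away, I will flame it for 2–4 seconds. Then I will cut with a new sterile blade, guide the swab past the edges without contact, and rub the synovial membrane. Swabs leave in Amies medium the same day. Last, I will lay the joint open and describe the lesions.

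The benefit is not firmly established, so I need a running check from day one: mixed cultures over joints sampled, split by affected or control status, joint type and floor. Fetlocks and toes will probably be worst. Persistently high values would make me consider aspirates from freshly euthanized piglets.

My table will show control frequencies beside affected ones, remembering that controls can hide infection. If staphylococci rise equally in both on concrete, I cannot claim more staphylococcal arthritis. I will rely mainly on moderate or heavy pure growth of recognized pathogens from damaged joints, with histology for borderline cases.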